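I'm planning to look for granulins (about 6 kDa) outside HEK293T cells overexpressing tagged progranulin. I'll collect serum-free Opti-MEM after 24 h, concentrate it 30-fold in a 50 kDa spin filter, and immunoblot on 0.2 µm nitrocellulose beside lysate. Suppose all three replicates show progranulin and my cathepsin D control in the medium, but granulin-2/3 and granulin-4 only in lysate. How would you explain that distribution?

Your two samples reach the gel by different routes, and only the medium passes through a size filter. A 50 kDa membrane retains progranulin, at roughly 80–90 kDa when glycosylated, but free 6 kDa granulins should mostly run through. Even a linked two-domain fragment would be well below the cutoff. Freely passing peptides stay near their starting concentration while progranulin rises up to 30-fold, so about 97% of them would be discarded. Binding to larger proteins could retain some, but you cannot count on that in serum-free medium.

Cathepsin D does not control for this loss. It is secreted mainly as a roughly 52 kDa precursor, large enough to be substantially retained. Small peptides can also transfer poorly or escape antibody detection, but your lysate bands show that the nitrocellulose and antibodies work, making that a much smaller concern.

The likeliest explanation for the blank medium lanes is therefore that the filter removed any free granulins, and you would expect this pattern whether or not the cells release them. The lysate bands fit intracellular, probably lysosomal, processing, but they cannot establish that granulins stay inside. Repeat with a 3 kDa filter or precipitate unfiltered medium, and check the 50 kDa flow-through the same way. Spike a known amount of granulin into fresh medium before processing to establish recovery and the detection limit. If the spike is recovered and conditioned medium remains negative, you can conclude that little free granulin accumulates outside these cells.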